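Dear student,

Seeing plenty of the structural protein Gag in a pellet from culture fluid, you might decide that the cells make non-infectious virus-like particles. But a mutant that forms no recognisable particles can give the same band, probably because clumped Gag leaves on scraps of membrane that also sediment.

Microbiologists face something similar when they estimate bacterial polysaccharide from the Congo red that disappears on spinning a culture. Gentamicin in the medium can bring the dye down by itself. In each case a crude sorting step is trusted to select just one thing.

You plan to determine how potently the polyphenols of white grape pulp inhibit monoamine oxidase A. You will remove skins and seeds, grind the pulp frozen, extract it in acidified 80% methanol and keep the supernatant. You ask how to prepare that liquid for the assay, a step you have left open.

Your supernatant is also the product of a crude sort, and anything active in it will enlarge the effect you assign to polyphenols. Dissolved protein would be your equivalent of the membrane scraps or the precipitated dye. The microbiologist can simply omit the antibiotic, but your extra ingredient would arrive with the fruit, so you would have to remove it.

Clarified apple extracts made this way contain substantial thaumatin-like protein, seen near 33 kDa, and their protein fraction inhibits monoamine oxidase A. Grape needs its own test. Run extract from 20–35 mg of pulp on a reducing 15% SDS gel with Coomassie staining. If you see protein, load 1 mL onto a 120 mL Superdex 75 column in 20 mM Tris-HCl, pH 7.8, with 100 mM NaCl. Collect beyond one column volume, since polyphenols lag. Confirm that their pools lack the band, remeasure their phenolics, and assay them beside the protein fraction and crude extract.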